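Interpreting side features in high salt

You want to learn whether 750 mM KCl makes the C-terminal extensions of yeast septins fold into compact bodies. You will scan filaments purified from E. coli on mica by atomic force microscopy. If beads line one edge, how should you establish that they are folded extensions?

The customary control is deleting the extension, but that also removes anything it holds. In one yeast septin complex, such beads do vanish on deletion, yet are probably bacterial lipid. Extract equal amounts of beaded and bare constructs with chloroform and methanol, then run thin-layer chromatography with a buffer blank and phospholipid and detergent standards. Include an extracted sample spiked with at most the beads' estimated lipid content. Finding either substance shows carry-over. Favour protein if only the spike appears, and otherwise report the beads simply as requiring the extension.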